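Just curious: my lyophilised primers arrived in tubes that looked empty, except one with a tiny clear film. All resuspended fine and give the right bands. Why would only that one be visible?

Most likely that one just dried in a way that catches the light. A typical 25 nmol of a 20-base primer weighs only about 0.15 mg, which is practically invisible when spread thinly over the plastic. Tubes that look empty and tubes with a clear film are both normal.

A few things can make one stand out, in roughly this order of likelihood:

1. It dried in one spot. A droplet that shrinks into a compact patch leaves a glassy film, while one that spreads out, or flakes off in transit, leaves little to see.
2. There was more material in that tube. Yields can vary severalfold between primers ordered at the same scale, and a longer primer weighs more per nanomole.
3. It held a little more residual salt or moisture. Traces remain after standard desalting and can make the deposit thicker or shinier without affecting PCR.

If you'd like to satisfy your curiosity, compare the micrograms delivered on the specification sheets. If that primer has clearly the most, quantity is probably the explanation. If the amounts are similar, put it down to drying.

Since they all dissolved and give the right bands, there's nothing to fix. With future orders, spin the tubes briefly before opening, because an invisible flake can be sitting in the cap. Then go by the stated yield, adding 10 µL of TE or low-EDTA TE per nanomole for a 100 µM stock.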